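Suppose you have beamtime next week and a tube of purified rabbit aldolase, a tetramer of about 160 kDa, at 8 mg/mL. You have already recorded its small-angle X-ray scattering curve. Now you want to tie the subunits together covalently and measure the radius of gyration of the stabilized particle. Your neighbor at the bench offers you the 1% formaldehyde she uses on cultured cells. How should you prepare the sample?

Decline the offer. That dose can aggregate a purified protein within 10 minutes, and because large particles dominate low-angle scattering, your radius and mass would come out too high. Cells probably get away with it because their proteins are held in place by crowding.

Reach for the NHS ester BS³, which at 1-10 mM generally leaves the curve essentially unchanged for up to an hour. Dissolve it at the last moment in amine-free buffer near pH 7.4. Molar excess is millimolar reagent times kilodaltons, divided by milligrams per milliliter, so 1 mM gives you 1 × 160 / 8, or 20 molecules per tetramer. React for 30 minutes and stop with 20-50 mM Tris, pH 8.

What if you must use formaldehyde? Then take 0.1% for 10-20 minutes and stop with 500 mM Tris, pH 8. Wait longer, and even that dose changes the protein.

Finally, confirm linkage on a denaturing gel and overlay your background-subtracted curves. If treatment raises the intensity below about 0.5 nm⁻¹, reject the condition. Few proteins have been examined this way, so always make that overlay.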